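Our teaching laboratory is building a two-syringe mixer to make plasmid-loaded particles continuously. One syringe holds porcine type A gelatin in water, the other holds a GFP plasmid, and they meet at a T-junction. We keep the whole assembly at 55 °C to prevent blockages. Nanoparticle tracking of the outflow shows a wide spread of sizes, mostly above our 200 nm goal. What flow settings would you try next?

The size distribution of gelatin–DNA particles depends strongly on the temperature at which the ingredients first meet. Assembly at 55 °C gives a much wider spread and about double the diameter or more, so adjusting flow alone leaves a likely cause untouched.

Dissolve the gelatin hot beforehand, but run both syringes and the junction at 37 °C. Feed 100 µg/mL DNA and 3 mg/mL gelatin at equal rates, in water around pH 6. Then vary gelatin across 2–10 mg/mL, measuring size and zeta potential at every setting. Adopt one giving 150–200 nm just off neutrality, without interpolating across the neutral region, where particles clump.

These conditions come from vortex mixing, so check your device at 23, 37 and 55 °C against a tube mixed at 37 °C and vortexed at full power for a minute.

If the product must survive culture medium, move the heating downstream. Alternating the collected suspension four times between 30 minutes at 55 °C and 5 minutes at 0 °C should toughen it without chemical crosslinking.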